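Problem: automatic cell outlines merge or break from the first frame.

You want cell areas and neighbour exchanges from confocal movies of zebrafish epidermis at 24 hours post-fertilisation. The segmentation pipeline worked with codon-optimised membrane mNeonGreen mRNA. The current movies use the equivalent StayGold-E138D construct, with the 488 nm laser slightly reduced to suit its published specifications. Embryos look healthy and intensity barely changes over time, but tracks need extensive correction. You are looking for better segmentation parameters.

Restore the signal before retuning the software, because the membranes are probably underexposed. In these embryos E138D is roughly half as bright as mNeonGreen. Purified-protein specifications omit folding, maturation and persistence in the animal, and even a guarded estimate from them can miss the required power twofold. Faint boundaries then become false mergers and neighbour exchanges.

Reacquire at about twice your original mNeonGreen power. E138D's advantage is photostability, and it should still outlast mNeonGreen. Alternatively, use mStayGold at the original power. mBaoJin would also need an increase.

These starting values come from one instrument. To refine them, co-inject each green mRNA with equally tagged mScarlet3 mRNA, about 40 pg each. Image three fields in about 20 embryos per construct at identical settings, subtract laser-off backgrounds, and average green/red within embryos. Below saturation, multiply the original power by mNeonGreen's mean ratio divided by E138D's.

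Check that raw intensity is back to normal and lasts through a full movie, then rerun your existing segmentation parameters.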